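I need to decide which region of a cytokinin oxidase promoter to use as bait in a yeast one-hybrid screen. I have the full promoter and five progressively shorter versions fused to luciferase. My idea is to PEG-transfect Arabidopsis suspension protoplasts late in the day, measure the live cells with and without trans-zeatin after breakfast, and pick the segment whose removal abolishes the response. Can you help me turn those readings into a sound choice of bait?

Leaving protoplasts until the next day is customary and gives plenty of light, but it can wipe out most of the induction you want to map. Each construct makes luciferase without hormone, and the accumulated enzyme probably obscures new synthesis even though native targets still respond. Fold induction is 1 + S/B, where S is hormone-dependent signal and B is background. A responsive fragment with high background can therefore look inactive and send you to the wrong bait. Baseline correction cannot repair that.

1. Pilot the full promoter with rests of roughly 4, 6 and 8 hours and overnight. Keep the one that best separates hormone from mock relative to replicate scatter. Six hours is a starting value from a single culture, and a weak promoter may need eight.
2. Transfect all six constructs in the morning with equal total DNA. Count time from the last wash and keep the cells near 25°C.
3. At six hours, or your pilot's best time, distribute each transfection into at least four mock and four treatment wells. Bring D-luciferin to 200 µM and record every 5 minutes for an hour.
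4. Add 1 µM trans-zeatin or mock, resume immediately, and record for up to 10 hours.
5. Verify that paired wells agreed beforehand, and calculate the area under each curve after treatment. Work out treated divided by mock and treated minus mock for every construct.
6. If the full promoter responds weakly, include a type-B response regulator as a positive control, balancing DNA with empty vector. It may raise background too. Use qPCR of an endogenous target to check that the cells respond.

Choose the interval whose removal reproducibly lowers both measures in independent transfections, while basal light remains measurable. If only the ratio falls, the deletion may simply have raised the background, which is poor grounds for choosing a bait.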